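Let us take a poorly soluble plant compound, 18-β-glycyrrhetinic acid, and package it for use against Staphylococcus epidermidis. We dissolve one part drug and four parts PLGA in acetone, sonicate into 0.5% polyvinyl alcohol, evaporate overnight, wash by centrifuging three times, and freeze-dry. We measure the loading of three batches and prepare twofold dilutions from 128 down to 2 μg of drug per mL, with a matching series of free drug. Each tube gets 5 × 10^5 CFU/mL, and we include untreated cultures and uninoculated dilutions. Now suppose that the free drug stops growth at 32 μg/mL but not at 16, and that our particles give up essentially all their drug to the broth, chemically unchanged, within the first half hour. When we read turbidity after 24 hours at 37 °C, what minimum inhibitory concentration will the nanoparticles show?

PLGA particles act as a reservoir, so their effect depends on how much drug they release and how soon. Ours empty within half an hour, roughly one bacterial doubling at most, so we expose the cells to essentially the same concentrations as with free drug. Could the carrier add some inhibition of its own? At 32 μg/mL of drug we have roughly 130 μg/mL of PLGA, which is not antibacterial at that level and hydrolyses too slowly to acidify the broth. Evaporation, washing and drying leave negligible acetone and only a little, essentially inert, polyvinyl alcohol. Reading against our uninoculated dilutions, we therefore expect growth at 16 and a minimum inhibitory concentration of 32 μg/mL, matching the free drug.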